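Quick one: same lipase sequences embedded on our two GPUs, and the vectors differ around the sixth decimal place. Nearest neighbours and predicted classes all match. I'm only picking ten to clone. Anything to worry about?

There's nothing to worry about. Differences around the sixth decimal place are ordinary floating-point rounding, because GPUs can do the same arithmetic in a slightly different order. Your neighbours and classes agree, so use either set of embeddings and pick your ten.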